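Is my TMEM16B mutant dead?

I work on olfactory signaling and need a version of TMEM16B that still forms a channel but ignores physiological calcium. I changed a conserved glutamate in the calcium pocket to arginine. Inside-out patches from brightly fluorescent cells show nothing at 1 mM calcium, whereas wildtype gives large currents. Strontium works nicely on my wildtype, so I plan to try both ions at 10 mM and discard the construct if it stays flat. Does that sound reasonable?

Turning up calcium and then trying strontium is what most people would do, but both ions rely on the oxygen ligands that you just disrupted. A charge reversal can defeat both at 10 mM, so you could discard exactly the construct you wanted.

Look for the activator that loses least to the mutation, however unimpressive it is on wildtype. In the related TMEM16A, cadmium needs about 1 mM for half-activation where calcium needs about 1 µM. Nevertheless, it opens mutants that neither of your ions can, and it works on arginine substitutions, so you need not add a cysteine.

I cannot promise that this carries over to TMEM16B, and cadmium blocks some channels. Try several chemically distinct ions on both constructs, including 10 µM to 10 mM CdCl₂ with no EGTA. If cadmium works, finish each calcium run with about 10 mM, checking washout and untransfected patches.

A reversible current then means that your mutant is at the surface and can open. If everything stays flat, you still have not proved it dead.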